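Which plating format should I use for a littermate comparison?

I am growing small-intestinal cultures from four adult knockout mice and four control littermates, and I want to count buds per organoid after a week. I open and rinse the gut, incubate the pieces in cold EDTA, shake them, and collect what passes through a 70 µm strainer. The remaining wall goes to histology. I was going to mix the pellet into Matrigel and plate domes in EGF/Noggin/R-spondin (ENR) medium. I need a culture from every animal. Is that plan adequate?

Best answer: Mix the pellet directly into cold Matrigel and plate your domes as planned.

Direct embedding becomes a problem when people digest the leftover adult wall with collagenase and dispase to obtain fetal-like spheroids. Those cells often fail unless they first spend an hour in liquid medium attaching to set gel, and are covered afterwards. Your pellet consists of crypts released by EDTA, and your wall tissue goes to histology. Crypts grow well when embedded and need no such step.

1. Warm a 24-well plate to 37°C and thaw the Matrigel on ice.
2. Check the filtrate under a microscope, and choose fractions with plenty of intact crypts and little villus debris.
3. Wash in cold Advanced DMEM/F12 to remove the EDTA, spinning at about 200–300 × g for five minutes.
4. Count the crypts in a small drop. Aim for a few hundred per dome, and use the same density for every mouse.
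5. Remove the supernatant and gently resuspend the crypts in Matrigel on ice, avoiding bubbles.
6. Place about 50 µL in the centre of each well, with several wells per animal. Let the domes set at 37°C for 10–15 minutes.
7. Add 500 µL ENR and incubate at 37°C in 5% CO2. If you include 10 µM Y-27632 for the first two days, do so for both genotypes.
8. Replace the ENR every two to three days. Keep the growth factors throughout, since these organoids require R-spondin.
9. Count buds on the same day for all animals, blind to genotype, and treat the mouse as the unit of replication.

Process each knockout alongside its littermate with the same gel and medium batches. Expect the crypts to close into small spheres within a day and to bud over the next several days. If a control grows poorly, look first at crypt quality and R-spondin activity.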